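Hot guanidine lysis is meant to free malaria parasite DNA from dried blood. Extend it from an hour to overnight, however, and scarce parasite DNA can become undetectable, for unknown reasons, even as human DNA recovery improves.

Likewise, beads capture transfer RNA for digestion and mass spectrometry, yet surplus beads can lower the signal, possibly by hindering digestion. In both methods, a step made more generous for safety's sake returns less of what was wanted.

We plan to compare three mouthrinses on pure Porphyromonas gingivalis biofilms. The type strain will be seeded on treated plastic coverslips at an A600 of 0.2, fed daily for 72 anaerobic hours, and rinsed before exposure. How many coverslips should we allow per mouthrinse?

That calculation rests on another generous input, and yield can fall once an input passes its optimum. Here the inoculum corresponds to the extra hours or beads, though no common mechanism is implied. Untreated coverslips could come out nearly bare, hiding differences between mouthrinses however many replicates you run.

Heavy seeding can reduce or prevent this biofilm. The observation comes from one laboratory and is unexplained, so settle density before numbers.

1. Seed at 0.01 by default, replacing three-quarters of the medium daily.
2. Compare 0.003, 0.01, 0.03, 0.1 and 0.3 across three independent cultures.
3. Choose by crystal violet retained after rinsing, minus a medium-only blank.
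4. Calculate replicates from the variation at that density. If attachment later weakens, try fewer cells first.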